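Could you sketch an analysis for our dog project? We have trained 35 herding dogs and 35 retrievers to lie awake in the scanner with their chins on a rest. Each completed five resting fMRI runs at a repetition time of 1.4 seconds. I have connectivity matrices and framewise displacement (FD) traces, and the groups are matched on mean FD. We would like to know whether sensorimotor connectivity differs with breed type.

A dog that trembles and one that occasionally jerks can share a mean FD, so your matching may leave motion uncontrolled. Measure each trace's magnitude, spread, skewness, peak, frequency balance and Hurst index (persistence). Average within dogs, standardize, and run principal component analysis. Compare breed types on about five components and include those as covariates. Next, regress them out of connectivity and use permutation-tested partial least squares to see whether the features predict what remains. Add components until prediction fails, since five is only a starting point borrowed from humans.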